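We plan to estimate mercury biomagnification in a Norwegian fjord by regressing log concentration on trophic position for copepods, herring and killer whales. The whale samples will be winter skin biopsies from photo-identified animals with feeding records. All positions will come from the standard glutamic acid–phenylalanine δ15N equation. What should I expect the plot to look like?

Your horizontal axis assumes that every feeding step leaves an equal chemical increment. When the increment shrinks in some consumers, they slide down the axis. This equation can put killer whales near 2, so your most contaminated samples may sit below the herring they eat, making the slope meaningless.

For Norwegian killer whale skin, proline gives more credible positions: TP = 1 + (Pro − Phe − 3.1)/4.5. Other datasets support it inconsistently, so check your whales against one plus the diet-weighted mean position of their recorded prey. Because it can misrank species, use diet-based positions for the food web slope, and reserve proline for comparing skin among these whales. To ask whether occasional seal meals raise mercury, group the animals by clustering their amino acid profiles, as neither trophic position nor threonine reliably picks those animals out.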